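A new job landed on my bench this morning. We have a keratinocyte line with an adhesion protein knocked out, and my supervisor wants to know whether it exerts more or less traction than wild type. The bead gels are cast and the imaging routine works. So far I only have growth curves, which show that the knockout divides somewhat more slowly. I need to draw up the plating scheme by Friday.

The natural first move is to seed extra knockout cells and compare the lines at one matched coverage. But whichever coverage I chose could decide the answer. Normal epithelial cells may pull almost three times harder at 80% than in a sealed sheet, and a knockout stuck between those levels would rank below them, then above. Support for that pattern is limited, so I'll check it here.

I'll find seeding densities that bring each line to both 80% and full closure on the same day. All four conditions get three gels in each of three independent runs, and fields with small gaps won't count as closed.

Using identical reconstruction settings, I'll take root mean square traction over cell-covered area and average by gel, then run. The key quantity is ln(knockout/wild type) at closure minus the same at 80%, with a confidence interval across runs.

I'll graph absolute traction against coverage to see who changes, and against cell density, since slower growth could mean less crowding. Calling either line flat requires a tight interval and signal above noise.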